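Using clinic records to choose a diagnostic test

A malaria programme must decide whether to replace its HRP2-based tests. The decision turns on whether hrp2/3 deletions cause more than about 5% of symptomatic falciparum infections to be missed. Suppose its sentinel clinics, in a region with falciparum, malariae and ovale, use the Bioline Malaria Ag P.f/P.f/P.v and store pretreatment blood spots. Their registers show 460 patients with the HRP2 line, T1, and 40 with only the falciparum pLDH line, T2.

The decision requires knowing which species those 40 patients carry. Dividing 40 by 500 gives 8%, but assumes that they all have falciparum. Despite its label, T2 appears to react with most malariae and ovale infections, which leave the other test lines blank and so mimic a deletion.

Classify the 40 as malaria of unresolved species, with no provisional falciparum assignment. Such patients still need prompt treatment that covers falciparum. Test their spots by four-species PCR, and genotype hrp2/3 only where falciparum is confirmed. Then divide the T2-only cases with confirmed deletions by the sum of T1-positive cases and confirmed T2-only falciparum cases.

If eight proved to be falciparum, all with deletions, the estimate would be 8/468, or 1.7%, and would point to the opposite purchasing decision. Any patients found to have ovale should be recalled and assessed for relapse prevention.

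Evidence for this cross-reaction is limited and differs between laboratories. A programme should therefore compare line patterns with PCR locally, species by species, before committing its budget.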